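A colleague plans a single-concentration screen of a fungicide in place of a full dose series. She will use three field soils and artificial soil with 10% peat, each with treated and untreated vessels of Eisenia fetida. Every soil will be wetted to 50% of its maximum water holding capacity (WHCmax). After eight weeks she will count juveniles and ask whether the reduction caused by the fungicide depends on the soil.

Set all four soils to the same suction, pF 1.6 (−40 hPa). That takes about 55% of WHCmax in the artificial soil, but field soils can need roughly 65–80%.

The difference comes from the pores, and this is well established. Fine pores grip water tightly, so a shared 50% can leave water far less available in a field soil. A single-concentration screen mixes up soil and moisture just as a dose series would. The biological consequence is less certain. High suction suppresses reproduction in other earthworms and may do so in E. fetida, while moisture may also alter fungicide uptake. The controls are valid at pF 1.6, though they are not proven more productive than at the usual moisture. Neither uncertainty changes the advice, since the comparison needs equal water availability regardless.

She should measure retention curves and dry bulk density in triplicate on soil packed as in her vessels. Volumetric water content at pF 1.6, times water density, divided by dry bulk density, gives grams of water per gram of dry soil. She should wet to that target, counting existing water and dosing solution.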